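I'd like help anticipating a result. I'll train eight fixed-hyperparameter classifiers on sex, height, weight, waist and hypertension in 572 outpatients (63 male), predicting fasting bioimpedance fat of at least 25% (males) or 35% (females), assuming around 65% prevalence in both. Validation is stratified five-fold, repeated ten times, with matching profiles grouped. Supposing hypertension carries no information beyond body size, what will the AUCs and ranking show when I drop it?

Let's follow a patient to the measurement. She fasts overnight, travels in, sits waiting and then meets the electrodes. Her fat mass stays effectively constant, but she loses a little water and some fluid settles into her legs. If she takes a diuretic for hypertension, her impedance could rise and she could read slightly fatter. That gives hypertension a possible route into our label, but it would have to push many patients across the cutoff to matter. Fasting limits other fluid variation, and our supposition excludes any remaining independent signal.

Now we follow her record into the models. Hypertension may predict high fat on its own, because larger patients have it more often, but height, weight and waist already supply that information. Logistic regression loses a coefficient near zero, and tree ensembles lose a few unhelpful splits. A nearest-neighbor model, if we include one, notices more, because she can now be matched to similar bodies with either blood pressure status. Naive Bayes would stop counting some size information twice. With hundreds of records and few, correlated predictors, those gains should be small. The 63 men have sparser neighbors, but they are only 11% of the sample, and equal prevalence means sex alone offers no shortcut.

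We should therefore see essentially unchanged AUCs, mostly within roughly 0.01, with perhaps a gain of 0.01–0.02 for distance-based models. The broad ranking should hold, although nearly tied models may swap places. We should use identical folds for both runs, grouped on the four remaining predictors, so that newly matching profiles stay together.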